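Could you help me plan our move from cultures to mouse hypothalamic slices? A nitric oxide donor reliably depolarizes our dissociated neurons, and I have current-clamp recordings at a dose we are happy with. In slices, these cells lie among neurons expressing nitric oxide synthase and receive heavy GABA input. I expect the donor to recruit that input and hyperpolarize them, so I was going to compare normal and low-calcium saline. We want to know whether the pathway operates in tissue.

Allow for a response that is small or absent. The surrounding neurons may release enough nitric oxide (NO) to saturate the pathway, a supply your cells lost on dissociation. A fully engaged pathway could then look inactive. The most useful experiment is to stop that production and see whether your dose works again.

1. Use the same donor dose in cultures and slices. Measure the potential between spikes before application and at fixed times afterward, such as 30 seconds and 3 minutes.

2. Assign slices to an NO synthase inhibitor or to vehicle for an equal time. Choose a treatment that leaves NO's targets functional, which you can check by confirming that treated cultures still respond to the donor.

3. Establish the incubation. The snail ganglion recipe is 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. For mouse slices, adjust the duration until any recovered response stops growing.

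4. Apply the donor, which supplies NO without the enzyme. Calculate the potential after minus the potential before, and compare the two slice groups directly. A larger response with inhibitor, approaching that in culture, supports occlusion by endogenous NO.

5. Inspect the baselines. Withdrawing a steady depolarizing signal should leave cells more negative, and an NO scavenger should do the same.

6. If the response stays small, investigate incomplete inhibition, poor penetration, your proposed GABA input and properties acquired in culture.

I would not rest the conclusion on low-calcium saline. Along with transmission, it can reduce NO synthesis and silence calcium-activated potassium channels through which NO may act, so any change would have several explanations. More frequent synaptic events would not establish a baseline shift either.

This reasoning has limited support from one snail cell type. Your slices may release NO only intermittently or lose it to perfusion, so let the inhibitor comparison decide.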